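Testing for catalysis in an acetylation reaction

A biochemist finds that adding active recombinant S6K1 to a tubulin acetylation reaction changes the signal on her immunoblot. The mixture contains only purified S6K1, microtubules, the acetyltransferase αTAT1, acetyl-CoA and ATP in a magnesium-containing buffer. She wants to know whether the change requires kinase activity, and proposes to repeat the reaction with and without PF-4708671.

The proposed comparison is sound. In living cells, this inhibitor complicates such reasoning because S6K1 becomes hyperphosphorylated at Thr389 and may shift toward the nucleus, which could disturb non-catalytic functions too. That response needs cellular machinery. This mixture has no mTORC1 to phosphorylate the site, no phosphatase to clear it and no nucleus to enter, so the compound can be read as an ordinary catalytic inhibitor.

Prepare reactions with and without S6K1, each with drug or an equal amount of solvent. In parallel, confirm inhibition on a known S6K1 substrate at the same ATP concentration. Stop replicate reactions while acetylation is still increasing linearly, and normalize acetylated tubulin to total α-tubulin. Express each S6K1 reaction relative to its kinase-free partner, which accounts for any direct action of the drug on αTAT1.

If inhibition removes the effect of S6K1, the result supports a need for catalysis. If the effect persists despite full inhibition, catalysis is dispensable in this mixture.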